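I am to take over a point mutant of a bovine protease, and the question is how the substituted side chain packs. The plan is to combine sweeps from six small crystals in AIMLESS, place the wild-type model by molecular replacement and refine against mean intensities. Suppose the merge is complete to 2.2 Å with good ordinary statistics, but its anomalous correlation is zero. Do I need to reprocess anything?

That zero would worry me if I needed sulfur phases. In weak multi-crystal Ric-8A data, largely default AIMLESS loses anomalous signal that phenix.scale_and_merge keeps, so in that kind of job I would re-merge everything before blaming the crystals. Here, though, my phases come from the wild-type model, and refinement uses averaged Friedel mates. No step uses their differences, so it doesn't matter why the correlation is flat. I will keep the AIMLESS file, run molecular replacement and build the side chain into the difference density.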